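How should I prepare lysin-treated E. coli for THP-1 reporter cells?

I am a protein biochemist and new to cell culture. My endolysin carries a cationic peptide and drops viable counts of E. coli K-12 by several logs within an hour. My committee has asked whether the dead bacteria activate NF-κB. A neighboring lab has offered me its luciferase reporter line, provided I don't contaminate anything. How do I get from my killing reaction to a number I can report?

Let the enzyme do the sterilizing, verify that on agar, and give the cells unfiltered material. The tempting shortcut is a 0.22 µm filter, but it can take away the entire NF-κB response. The suspected reason is that positively charged lysins clump bacterial LPS, cell wall and DNA into particles that even low-binding membranes stop by size.

**Kill completely.** Several logs may still leave survivors. Wash the bacteria into endotoxin-free buffer and pilot doses and times until nothing grows.

**Make three fractions.** Reserve whole lysate, because clumps may also pellet. Spin the remainder, noting the conditions (6,000 × g for five minutes is sensible, though not validated). Split the supernatant into a main unfiltered sample and a small 0.22 µm filtrate.

**Check on agar.** Neutralize leftover enzyme and spread 100 µL per fraction. Plates must be blank after overnight or longer at 37°C, which detects down to roughly 10 CFU/mL. Colonies call for stronger treatment or a thinner suspension.

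**Stimulate.** Mix each fraction well, then put 20 µL into 180 µL holding about 50,000 monocytes. Use triplicates at several dilutions and incubate for 20 hours with antibiotics your strain is sensitive to.

**Run controls.** You need vehicle, enzyme alone, known agonists, filtrate from untreated culture, and a viability assay, since dying monocytes signal poorly. That culture filtrate can stay highly active even when filtering strips your lysate. To look for masking, compare colony-free sonicate with and without enzyme.

**Calculate.** Fold activation is sample signal over vehicle signal. Calling the unfiltered fold U and the filtered fold F, the proportion removed is (U − F) / (U − 1), provided U is well above 1 and the readout is linear. Do the same for the spin, and report the less processed fraction whenever a step costs activity.

This effect has not been established across lysins, nor its mechanism shown directly. If your pairs agree, filtering is fine. If you must filter because of survivors, say that total activity may be higher.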